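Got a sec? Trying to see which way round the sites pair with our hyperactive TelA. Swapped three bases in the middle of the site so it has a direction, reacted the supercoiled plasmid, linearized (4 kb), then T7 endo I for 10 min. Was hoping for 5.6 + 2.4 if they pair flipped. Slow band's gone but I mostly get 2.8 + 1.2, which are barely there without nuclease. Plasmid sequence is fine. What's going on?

My bet is that you're making junctions and T7 endo I is cutting them into single arms, 2.8 and 1.2, as if it cut all four strands. Hyperactive TelA junctions tend to do this at the symmetric site, even in a short digest. Swapping three central bases doesn't reliably prevent it: such a site can give either two-arm products or mostly single arms, and the reason isn't known.

Either orientation gives the same arms, so you can't read pairing yet, and missing 5.6 and 2.4 bands don't rule out flipped sites.

Run the original symmetric site beside your new one, using the current nuclease dose and 1:5 and 1:25 dilutions. Stop samples at 1, 3 and 10 minutes with EDTA and SDS. Digest unreacted linear plasmid too, to exclude cutting of the site itself.

- If only the swapped site collapses to 2.8 and 1.2, the nuclease may be cutting mismatches created by flipped pairing. Use whichever site gives two-arm products, since the unequal plasmid arms already report orientation for that site.
- If both give larger products early and then collapse, it's overdigestion. Pick a dose that leaves some slow band.
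- If both go straight to arms, this digest can't tell you orientation. The junctions may well be intact, but you can check undigested junction on an alkaline gel for strands TelA left unsealed.

Gel-purify the slow band first if you can, because unflipped pairing gives 4 kb products that hide under unreacted substrate. If you still get only arms, try RuvC, which largely ignores mismatches but needs its preferred cleavage sequence at the branch point.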